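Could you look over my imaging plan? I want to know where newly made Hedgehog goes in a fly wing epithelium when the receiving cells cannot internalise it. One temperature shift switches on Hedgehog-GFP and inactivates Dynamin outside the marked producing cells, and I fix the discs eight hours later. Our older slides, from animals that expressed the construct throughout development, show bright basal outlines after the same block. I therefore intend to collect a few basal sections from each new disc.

Collect the whole depth of the epithelium, including the lumen, at about 0.5 µm spacing. Your older discs already held a gradient when Dynamin stopped, so their basal outlines may reflect redistributed old protein or a larger dose. Hedgehog induced together with the block forms discrete puncta, mostly apical but also basolateral, without that buildup. Basal sections would miss much of it.

1. Prepare uninduced, unblocked and constitutively expressing controls alongside the experiment, and fix promptly, since cooling may release the block.
2. Inspect XZ projections before choosing planes to display.
3. Set particle thresholds so that uninduced discs give few detections, starting from a minimum volume of 0.03 µm³.
4. Measure each particle's shortest three-dimensional distance to the source, and divide binned counts by that disc's total before averaging.
5. Compare puncta with cortical phalloidin and Patched in orthogonal views, because they may be on the cell surface.

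If continuous basal outlines appear, check for expression before the shift. The apical bias is a qualitative observation, so confirm it in your own stacks.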